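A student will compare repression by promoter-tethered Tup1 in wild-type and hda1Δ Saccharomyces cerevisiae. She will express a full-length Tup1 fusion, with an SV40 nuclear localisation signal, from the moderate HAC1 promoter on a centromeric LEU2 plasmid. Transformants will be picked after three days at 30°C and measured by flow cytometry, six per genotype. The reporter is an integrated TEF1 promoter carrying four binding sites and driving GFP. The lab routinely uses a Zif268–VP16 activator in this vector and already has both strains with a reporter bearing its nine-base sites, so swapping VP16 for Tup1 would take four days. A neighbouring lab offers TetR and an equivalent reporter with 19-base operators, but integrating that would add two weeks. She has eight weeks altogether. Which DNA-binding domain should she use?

Zif268 saves two weeks and already works in this vector, so the issue is whether exchanging an activator for a repressor changes anything important. Nuclear entry is provided for, and four sites should allow recruitment by either domain. Extra Tup1 could disturb its normal partners, but moderate expression limits that risk, which applies to both fusions anyway.

Specificity does differ. A given nine-base sequence occurs about 90 times by chance across both strands of a 12 Mb genome. Allowing for the GC-rich Zif268 site and yeast's 38% GC content lowers that to about a dozen. However, this omits tolerated mismatches, and sites differing by one base number several hundred. Even if only a tenth were bound within promoters, dozens of genes could be exposed, and nearly a fifth of yeast genes are essential. A 19-base operator has essentially no chance matches, and remains much more selective even with some degeneracy.

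The healthy VP16 strains show that Zif268 occupancy and stray activation are tolerable. They do not show that repression of the same genes is tolerable. Moderate expression offers limited reassurance, because enough protein to occupy the reporter should also occupy comparable sites elsewhere. Toxicity is therefore a credible risk, though not a predictable outcome.

Trying Zif268 first would be sensible if failure were sure to be obvious, since empty plates would cost only a week. Partial toxicity is harder to recognise. Three days of colony growth represents more than twenty generations, enough to favour cells with weakened fusion activity. If losing Hda1 relieves unwanted repression, that selection could differ between genotypes and distort the very comparison being made. Six transformants would not average away a shared bias.

Against this, TetR needs about eighteen days for construction and perhaps another week for transformation and measurement, leaving more than four weeks for repeats. It can also be released from DNA with doxycycline, giving each transformant its own untethered baseline.

She should use TetR, measuring repression in each genotype against the same transformants grown with doxycycline. Confidence that this is the better use of her time is fairly high, even though Zif268 might have worked.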